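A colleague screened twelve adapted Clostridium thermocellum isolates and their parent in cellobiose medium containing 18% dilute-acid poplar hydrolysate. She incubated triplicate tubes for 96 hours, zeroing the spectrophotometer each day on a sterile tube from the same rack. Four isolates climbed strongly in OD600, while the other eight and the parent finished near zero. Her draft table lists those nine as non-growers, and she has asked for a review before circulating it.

The four strong rises do indicate growth, but the nine negative calls are not yet supported. The sterile tube tracks only the color changes that happen without cells. Wild-type and adapted C. thermocellum can both lighten poplar hydrolysate, sometimes enough to read below such a tube. A culture that gains about as much turbidity as it loses color will finish near zero despite having grown.

For now, those entries should read "no net OD600 increase; growth unresolved because cells may decolorize the medium." She should then test retained samples, if they include time zero, or repeat the nine strains as follows.

1. She should sample every tube just after inoculation and daily afterward, with hydrolysate-free cultures alongside to show that the inocula are viable.
2. Each sample should be mixed, read against water, and centrifuged. Its clear supernatant should be read promptly at the same dilution and path length.
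3. Cell OD is the whole-culture reading minus that supernatant reading. This is the essential repair, and it is needed for every tube at every time because isolates may remove different amounts of color.
4. Sterile medium should receive identical handling to reveal precipitates. Its supernatant reading minus a culture's supernatant reading estimates how much the original approach missed.
5. She can score growth wherever cell OD rises by more than replicate noise.
6. Flat or borderline tubes need cell counts or washed-pellet protein. Sugar use and fermentation products offer support, but only as changes from time zero, since hydrolysate already contains sugars and acetate.

The evidence for fading is qualitative, and the subtraction rests on optical reasoning, so she should compare it with counts in her own medium. All nine strains may still prove inactive. If so, the table should say "no growth within 96 hours," because inhibited cultures can start after roughly 200 hours.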